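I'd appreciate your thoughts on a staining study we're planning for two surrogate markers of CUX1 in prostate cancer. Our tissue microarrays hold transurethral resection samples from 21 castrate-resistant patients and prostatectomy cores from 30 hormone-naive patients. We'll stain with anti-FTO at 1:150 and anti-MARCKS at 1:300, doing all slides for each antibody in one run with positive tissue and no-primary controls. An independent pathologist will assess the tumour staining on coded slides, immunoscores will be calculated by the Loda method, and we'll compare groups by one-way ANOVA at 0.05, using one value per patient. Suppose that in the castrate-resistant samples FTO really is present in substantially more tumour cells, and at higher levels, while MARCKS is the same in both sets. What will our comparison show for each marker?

Turning staining into an immunoscore loses some information, so it is worth asking whether that could distort your comparison. A score built from the extent and intensity of staining can hide a change if the two move in opposite directions, or if both groups already sit at the ceiling. Your supposed FTO change raises both together, and substantially more positive cells means the hormone-naive group has room to rise. Only severe overstaining or understaining would erase that. Nor should the same scoring rule, applied to coded slides from one run, create a MARCKS difference from equivalent staining.

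The other consideration is that specimen type tracks patient group. Resection chips fix quickly but can have cautery damage, whereas prostatectomies fix more slowly, and a single staining run cannot remove that history. To mislead you, handling would have to shift scores consistently by more than roughly half the between-patient standard deviation for MARCKS, or cancel a large FTO increase. That is possible with a fixation-sensitive epitope, but nothing here suggests one. Cautery damage is local and recognisable, so your pathologist can avoid it, and benign or stromal cells offer a useful check for a general staining shift.

You should therefore expect significantly higher FTO immunoscores in the castrate-resistant samples and no significant difference for MARCKS. With two groups, your ANOVA is equivalent to a t-test, and 21 versus 30 patients gives roughly 80% power for a difference of 0.8 standard deviations, which a substantial rise in both extent and intensity should exceed. Report the MARCKS difference with its confidence interval, since a nonsignificant result alone would not exclude a small change.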